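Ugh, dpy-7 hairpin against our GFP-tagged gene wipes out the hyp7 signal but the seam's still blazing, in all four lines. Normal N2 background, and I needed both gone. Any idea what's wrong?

Most likely the hairpin is staying local. The dpy-7 promoter is weak in the seam (dpy-7syn1 is off there), and hyp7 silencing needn't spread next door, even in N2. Four matching lines argue against a bad array.

1. Put the same hairpin under a seam promoter such as SCM and co-inject it with the dpy-7 construct, at about 20 ng/µl each. Spread varies between setups, so score GFP in both tissues with each construct alone and together. To confirm the diagnosis, check whether dpy-7-driven mCherry reaches the seam at your scoring stage.
2. If the driver is active there, stable protein may be outlasting the knockdown. Seam signal that fades in older animals would suggest this, and you'd need an earlier driver or a degron.

Meanwhile, try feeding RNAi against GFP, starting with the mothers. If that clears both tissues and you don't need epidermal specificity, you can skip the cloning.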